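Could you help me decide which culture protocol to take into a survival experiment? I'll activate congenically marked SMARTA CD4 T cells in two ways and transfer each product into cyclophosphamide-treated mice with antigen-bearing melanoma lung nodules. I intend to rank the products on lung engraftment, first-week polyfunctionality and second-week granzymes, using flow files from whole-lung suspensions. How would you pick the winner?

A large share of donors in such lungs are CD4-negative after one week. They are less often polyfunctional then, and more often granzyme-positive at two weeks. If your products differ in that share, measurements taken within a CD4 gate could misrank them on all three criteria.

Before scoring anything, select every live cell bearing the congenic marker, with untransferred mice defining background. Then subdivide by CD4 and calculate your endpoints for each subset and the whole. Don't reward CD4 negativity itself, since its role in tumour control is unproven. Choose using the whole-donor values.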